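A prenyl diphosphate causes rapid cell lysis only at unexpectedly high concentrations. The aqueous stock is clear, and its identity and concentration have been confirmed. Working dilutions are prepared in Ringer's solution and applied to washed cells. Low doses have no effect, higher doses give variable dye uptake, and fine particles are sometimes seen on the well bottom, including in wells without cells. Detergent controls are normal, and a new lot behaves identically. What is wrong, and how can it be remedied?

The compound is most likely precipitating with the calcium in the Ringer's solution, and with magnesium if present. Diphosphates bind these ions, and long-chain prenyl diphosphates form poorly soluble salts with them. That explains a clear stock, particles without cells and identical lots. The dissolved dose is below the nominal one, and particles settling unevenly could cause the variable dye uptake.

To confirm it, prepare the dilution series without cells in complete Ringer's and in Ringer's lacking both ions, including compound-free blanks. Incubate at assay temperature, inspect under the microscope, then spin at about 16,000 g for ten minutes and measure the supernatant by LC-MS, or by total phosphate if the buffer is phosphate-free. Particles and loss only in complete Ringer's settle the matter. Particles in the blank instead implicate the buffer, which should be remade with HEPES at pH 7.4.

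The remedy is to add compound first and calcium last. Simply omitting calcium is likely to fail, since farnesyl diphosphate needs it to kill. Make dilutions in calcium- and magnesium-free saline just before use, wash the cells in the same solution and treat for ten minutes. Then add CaCl₂ to 2 mM and read for an hour. Removing calcium can itself loosen cells or impair membrane repair, so keep the delay identical across wells, with matched compound-only and calcium-only controls. Retitrate in small steps, as severalfold less may suffice. The gain is uncertain for any given compound and cell type, so compare both orders in one buffer. If calcium must be present throughout, as when modelling tissue, add the compound directly to the well with rapid mixing and stay below the measured solubility limit.

If compound disappears even without divalent ions, adsorption is the next suspect, and low-binding tubes with fewer transfers should help. Fatty-acid-free BSA at about 0.1% is a fallback carrier, although it lowers the free concentration. Filtering away the particles only removes more of the dose.

Should fully dissolved compound still require high concentrations after calcium is restored, the low potency is probably real for these cells, and the lysis may be a simple detergent effect.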